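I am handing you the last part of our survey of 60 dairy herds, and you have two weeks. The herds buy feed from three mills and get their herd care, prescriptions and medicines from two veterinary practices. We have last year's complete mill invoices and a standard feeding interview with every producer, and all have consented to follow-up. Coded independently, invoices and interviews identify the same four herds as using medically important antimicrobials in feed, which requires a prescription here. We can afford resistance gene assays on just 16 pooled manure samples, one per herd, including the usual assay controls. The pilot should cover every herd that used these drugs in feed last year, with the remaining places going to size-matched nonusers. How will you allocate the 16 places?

The easy allocation is four users and twelve matched nonusers, but that only works if four is the complete count. Two independently coded sources agree, so a coding slip is unlikely. The invoices are complete, so missing paperwork is no explanation either. Producers could forget a medicated ration, but the mill would still have billed for it.

Could both sources miss the same kind of use? Invoices show what the mills put into feed. A standard feeding interview probably draws out those same purchased rations. Yet these farms get their medicines from the veterinary practices. A producer could buy an antimicrobial powder there and stir it into calf milk or top-dress a ration, thinking of it as treatment and never mentioning it as feeding. I know that dairy calves are sometimes medicated this way, though nothing here proves these herds did it. The two sources would agree perfectly while both omitting it.

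Does the prescription requirement close that gap? It means a veterinarian should have a record, but it does not mean the drug passed through a mill. That points me to the source nobody has examined. Only two practices are involved and everyone has consented to follow-up, so checking should take days. The assays cannot substitute, because resistance genes occur without recent drug use. A missed user would either be left out, defeating the stated aim, or be counted among my controls.

I am fairly sure the four are real users, but much less sure they are the only ones. I will spend the first week going through both practices' prescribing and dispensing records for all 60 herds, including calves, and phoning the producer wherever an oral product's route is unclear. Then the four known herds and every additional confirmed in-feed user will each get a place, with size-matched nonusers filling the rest for sampling in week two. If users exceed sixteen, I will report that the budget cannot cover them. Only if the records add nobody will I settle on four and twelve.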